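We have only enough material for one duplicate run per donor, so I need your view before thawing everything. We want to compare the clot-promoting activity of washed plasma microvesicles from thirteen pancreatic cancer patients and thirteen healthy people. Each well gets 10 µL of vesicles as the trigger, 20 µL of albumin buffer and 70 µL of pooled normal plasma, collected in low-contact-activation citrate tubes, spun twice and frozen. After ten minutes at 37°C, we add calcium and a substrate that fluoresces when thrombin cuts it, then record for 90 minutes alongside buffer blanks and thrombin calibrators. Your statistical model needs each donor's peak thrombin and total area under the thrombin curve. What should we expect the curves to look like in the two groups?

Pancreatic tumours often shed vesicles bearing tissue factor, so my first thought is earlier, taller peaks in patients. But what actually starts the reaction in these wells? No tissue factor is added, and the collection tubes minimise contact activation. Nearly everything depends on the vesicles, diluted at least tenfold.

Is that enough? Circulating tissue factor activity is tiny. As an illustration, one picogram per millilitre is about twenty femtomolar, whereas conventional assays use one to five picomolar. Concentrating vesicles during washing may narrow that gap, but the pooled plasma brings tissue factor pathway inhibitor at hundreds of picomolar or more. It shuts down the initiating complex once a little factor Xa forms, while antithrombin removes stray thrombin. Because thrombin must accumulate enough to activate factors V and VIII, a weak trigger can produce no burst at all. Double spinning also leaves little membrane, so the vesicles must supply most of the catalytic surface too.

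Could background clotting swamp the differences instead? Careful collection and platelet removal make that less likely, and the blanks would reveal it. Could substrate depletion or plasma colour distort the signal? The calibrators address both, although they would look perfect even if no sample generated thrombin.

What would the model receive? A flat trace has no meaningful peak, and one that rises near ninety minutes has no complete area. Duplicates cannot repair either, and real differences between donors could vanish below the threshold.

I expect flat or late, low curves in most healthy donors and quite possibly many patients, with clear bursts only from the most active samples. I think that risk is substantial, though it depends on vesicle yield. Keep the donor samples frozen and first pilot expendable vesicles at comparable concentrations, with and without low-level tissue factor. Include an antibody blocking tissue factor pathway inhibitor in that pilot, and thaw the study set only once a condition gives complete curves clearly separated from the blanks.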